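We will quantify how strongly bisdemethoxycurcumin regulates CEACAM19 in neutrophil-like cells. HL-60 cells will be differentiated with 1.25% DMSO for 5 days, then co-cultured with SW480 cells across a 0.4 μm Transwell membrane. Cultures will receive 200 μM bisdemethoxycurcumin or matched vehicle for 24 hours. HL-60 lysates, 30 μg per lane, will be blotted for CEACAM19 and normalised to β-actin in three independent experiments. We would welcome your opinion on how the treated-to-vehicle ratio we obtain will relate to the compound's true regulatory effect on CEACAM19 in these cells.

Consider what your HL-60 cells experience. After five days in DMSO, they are maturing into short-lived cells already inclined to apoptosis. They then meet 200 μM of an electrophilic curcuminoid, when such compounds typically harm leukaemia cells at roughly tens of micromolar. Thiol stress and mitochondrial damage are likely within hours, followed by caspase activation and falling translation. By 24 hours, many cells will probably be dying or dead. Serum binding and precipitation will lower the free dose, but are unlikely to make it harmless. The SW480 cells will suffer too, changing the signals crossing the membrane.

Loading 30 μg and normalising to β-actin won't correct this. You will be comparing survivors and debris with healthier vehicle cells, and actin is itself cleaved or lost during death, at a different rate from a membrane protein.

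Your ratio will therefore mainly reflect toxicity and cannot be read as the size of a regulatory effect. An exaggerated fall in CEACAM19 is likeliest, although actin loss could mask or reverse it. First run roughly 1–50 μM at 6 and 24 hours, with cell counts and annexin V staining of both populations. Then measure CEACAM19 protein and mRNA where viability matches vehicle, using total-protein normalisation and an HL-60-only arm.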